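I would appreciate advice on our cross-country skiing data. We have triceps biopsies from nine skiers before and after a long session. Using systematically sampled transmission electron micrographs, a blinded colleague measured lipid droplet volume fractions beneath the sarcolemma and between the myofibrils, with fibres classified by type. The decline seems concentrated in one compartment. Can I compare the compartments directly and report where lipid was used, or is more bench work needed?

You can compare them directly. Regional depletion needs a second method when it comes from Oil Red O, because that dye can inflate the peripheral share and hide central losses. Your colleague identified droplets in electron micrographs, so that dye played no part in the result. Repeating the work with a fluorescent stain is unnecessary.

For each skier, time point and fibre type, summarise droplet volume fraction in each compartment, keeping its reference space the same before and after exercise. Fit a model containing compartment, time and their interaction, with repeated measurements grouped by skier. Because the starting values may differ greatly, show proportional as well as absolute changes. Include droplet size and density if you have them, and check that the change exceeds your repeat-measurement variation.

Base the conclusion on the interaction and its confidence interval, since one significant decline beside one non-significant decline does not establish a difference. If the interaction supports it, report preferential net depletion of that compartment in this muscle after this session.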